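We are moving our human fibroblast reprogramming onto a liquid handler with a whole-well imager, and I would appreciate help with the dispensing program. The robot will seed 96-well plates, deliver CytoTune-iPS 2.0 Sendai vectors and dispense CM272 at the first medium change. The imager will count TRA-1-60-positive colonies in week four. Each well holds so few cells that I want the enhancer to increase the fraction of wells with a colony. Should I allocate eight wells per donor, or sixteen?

Neither allocation will work with that program. CM272 added after CytoTune-iPS 2.0 transduction eliminates iPSC colonies from human fibroblasts, so expect the imager to find nothing in eight wells or in sixteen. The drug's reputation comes from inducible lentivirus, where it gives around a threefold gain, and from episomal plasmids, where it also helps.

Write the program so that the choice of vector determines whether the drug is dispensed.

1. For Sendai plates, delete the CM272 step and use drug-free medium at every change.
2. For integration-free plates with the drug, transfect episomal plasmids and dispense CM272 afterwards.
3. Where integration is acceptable, transduce with doxycycline-inducible lentivirus, give 200 nM CM272 for 48 hours and then induce. That dose and duration are also your starting point for adjusting the episomal version.

It isn't established that either drug-assisted route beats untreated Sendai, so yield alone gives you no clear reason to rebuild the workflow. Load the Sendai-only program, and set the number of wells per donor from the colony frequency it gives on your platform.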